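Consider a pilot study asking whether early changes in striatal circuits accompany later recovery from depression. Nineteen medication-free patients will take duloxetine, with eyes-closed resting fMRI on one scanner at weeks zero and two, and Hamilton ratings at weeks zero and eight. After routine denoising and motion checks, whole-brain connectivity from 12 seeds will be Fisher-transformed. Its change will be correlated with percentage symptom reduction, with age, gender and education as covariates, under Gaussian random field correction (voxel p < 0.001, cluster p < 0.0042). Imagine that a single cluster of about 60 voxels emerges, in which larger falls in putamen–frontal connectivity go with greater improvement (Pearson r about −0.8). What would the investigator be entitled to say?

My first question is whether searching 12 whole-brain maps makes one cluster unremarkable. The cluster threshold of 0.0042 is 0.05 divided by 12, so the seeds are accounted for, and a voxel threshold of 0.001 is where random field correction behaves reasonably with adequately smoothed data. Assuming 3 mm voxels, 60 occupy about 1.6 mL, against roughly 0.2–0.5 mL for a resolution element at 6–8 mm smoothness. That is a plausible surviving cluster. The error rate may be somewhat above nominal, but I see no reason to discard it.

Next I wonder how much the −0.8 adds. Nineteen patients and three covariates leave 14 degrees of freedom, so a voxel needs a partial correlation of about 0.74 in magnitude just to pass a two-sided threshold of 0.001. Any surviving cluster will therefore show something near 0.8, even if the true value is 0.4 or 0.5. That makes the coefficient optimistic, although it doesn't invalidate the corrected test of association.

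I also consider whether the change belongs to duloxetine. Placebo response and natural recovery can account for a substantial share of eight-week improvement, and this single arm can't separate them from the drug. But the question is only whether early circuit change accompanies later recovery, which doesn't require that separation.

I think the investigator can say that, in these 19 duloxetine-treated patients, larger falls in putamen–frontal connectivity over two weeks were associated with greater improvement at week eight, after the stated adjustments and correction. That is a legitimate positive pilot finding. The r should be labelled as descriptive of the selected cluster, with its true size and predictive value left to an independent sample, and any drug-specific claim to a controlled trial.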